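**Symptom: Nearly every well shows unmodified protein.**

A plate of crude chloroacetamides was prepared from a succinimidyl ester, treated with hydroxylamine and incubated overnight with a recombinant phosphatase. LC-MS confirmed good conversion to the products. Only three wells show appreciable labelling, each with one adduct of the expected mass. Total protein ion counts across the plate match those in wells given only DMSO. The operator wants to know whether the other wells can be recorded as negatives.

**Action:** Record them as negatives under these conditions. Hydroxylamine carried over from a quench can make a screen unreadable for some proteins, and the sign is a fall in absolute protein signal relative to DMSO alone. Here the counts match, so this phosphatase tolerates the amount used in this buffer. Keep the quench, since omitting it would only expose the protein to leftover ester. A low hit rate is normal for fragments. Compare the three single adducts with labelling by the purified parent, and confirm any improvements using purified compounds.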